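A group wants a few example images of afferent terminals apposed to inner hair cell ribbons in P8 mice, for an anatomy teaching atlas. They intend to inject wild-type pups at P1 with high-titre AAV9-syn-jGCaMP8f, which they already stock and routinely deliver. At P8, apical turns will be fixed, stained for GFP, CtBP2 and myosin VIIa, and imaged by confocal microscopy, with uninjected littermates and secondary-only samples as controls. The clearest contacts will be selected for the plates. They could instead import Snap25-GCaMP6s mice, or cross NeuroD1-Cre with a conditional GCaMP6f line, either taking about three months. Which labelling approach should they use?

A teaching atlas needs a handful of clear, correctly identified contacts. Patchy or variable viral labelling would undermine a count of synapses, but here it may help, because an isolated terminal is easier to see than one among labelled neighbours. Choosing the best examples is also appropriate for illustration.

Is a week long enough for expression? AAV9 with a synapsin promoter can transduce neonatal spiral ganglion neurons, although expression may still be rising at P8. That could matter for live calcium imaging, but these samples are fixed and stained. Anti-GFP recognises GCaMP and amplifies its signal, so the sensor's resting brightness and kinetics are irrelevant. With high-titre stock and routine delivery, a few well-filled terminals are a reasonable expectation.

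Could the wrong structure be shown? At P8, efferent fibres also contact inner hair cells, and a neuronal promoter may label them. However, the plates will show terminals directly facing CtBP2-positive ribbons within myosin VIIa-positive cells, which is the defining arrangement of an afferent contact. Confocal sections and the freedom to pass over ambiguous examples keep the risk of misidentification small. Nuclear CtBP2 staining is easily distinguished from ribbon puncta, and the two controls cover background fluorescence and nonspecific antibody binding.

Might the virus distort the anatomy? Heavy GCaMP expression can harm neurons, but the exposure is short, and swollen or fragmented endings would hardly be selected as the clearest contacts.

What, then, would three months buy? Snap25-GCaMP6s would give more uniform labelling, but it is broadly neuronal and would not eliminate efferents. The NeuroD1-Cre cross could favour afferents, yet the ribbon stain already supplies the identification needed, and denser labelling could make individual endings harder to separate. Meanwhile, the viral experiment yields its images within about two weeks of injection, so a separate pilot would merely duplicate it.

They should use the AAV9-syn-jGCaMP8f already in stock, with the staining and controls as planned.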